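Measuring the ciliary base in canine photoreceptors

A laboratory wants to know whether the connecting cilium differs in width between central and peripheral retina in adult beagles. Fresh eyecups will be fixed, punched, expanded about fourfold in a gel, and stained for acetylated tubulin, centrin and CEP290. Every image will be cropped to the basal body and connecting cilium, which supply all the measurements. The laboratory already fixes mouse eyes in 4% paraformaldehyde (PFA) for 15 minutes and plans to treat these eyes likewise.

The choice of fixation depends on which structures must survive. When canine outer segments are to be imaged, 15 minutes leaves them broken and unevenly swollen after expansion, probably because their membrane stacks are insufficiently stabilized. Such work calls for 3 hours in 4% PFA followed by 24 hours in 2% PFA. Here, however, every measurement comes from the basal body and connecting cilium. Brief fixation preserves both adequately, so the laboratory should proceed as planned.

Fix for 15 minutes, take punches from both regions, and separate the neural retina from the pigment epithelium. Anchor, gel, denature, expand and stain the samples identically.

For each gel, divide the final diameter by the initial diameter, expecting about 4.2, and use that factor to scale the measured widths. Cilium width cannot serve as its own calibration in this experiment, because it is the quantity being compared. Confirm that centrin lies within the axoneme and CEP290 outside it, and then compare the two regions within each animal.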